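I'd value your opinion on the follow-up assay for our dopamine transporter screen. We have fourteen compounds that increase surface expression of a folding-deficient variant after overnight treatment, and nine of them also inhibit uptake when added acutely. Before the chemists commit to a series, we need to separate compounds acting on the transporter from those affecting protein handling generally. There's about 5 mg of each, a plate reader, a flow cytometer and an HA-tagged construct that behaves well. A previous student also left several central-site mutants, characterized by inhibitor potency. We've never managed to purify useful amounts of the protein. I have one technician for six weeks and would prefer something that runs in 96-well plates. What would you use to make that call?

I'd use 96-well anti-HA flow cytometry to compare rescue of your variant with and without a central-site mutation, alongside an unrelated misfolded protein, such as extracellularly tagged F508del CFTR.

Spend two weeks putting two of the student's mutations into the variant background. Meanwhile, check your nine inhibitors against the existing mutants by uptake, because potency shifts for other inhibitors may not carry over. Confirm that the double mutants remain rescuable, using low temperature or 4-phenylbutyrate.

Then run all fourteen overnight at eight half-log concentrations, roughly 10 nM to 30 µM, in duplicate on three days. Stain unpermeabilized cells on ice, gate on live, transfected cells, and include noribogaine or bupropion if either rescues your variant. This needs well under 1 mg of each.

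Favor series whose rescue EC50 shifts with their inhibition potency in the mutant and which leave the unrelated protein alone. Rescue of both proteins suggests a general effect. Keep compounds that are selective but unaffected by the mutations, especially among the five noninhibitors, since they may bind elsewhere and could make better drugs.

If the double mutants can't be rescued, rely on the counterscreen and on whether rescue tracks inhibition across analogues. Before the chemists commit, confirm that the best compounds increase uptake after thorough washout.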